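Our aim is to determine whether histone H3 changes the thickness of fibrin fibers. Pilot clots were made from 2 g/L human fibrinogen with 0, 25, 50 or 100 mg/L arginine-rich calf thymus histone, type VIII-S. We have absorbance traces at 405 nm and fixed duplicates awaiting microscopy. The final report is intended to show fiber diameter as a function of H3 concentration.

Run the main experiment with recombinant H3, and report the pilot in mg/L of mixed core histones with its lot number. Although traditionally called H3, type VIII-S is likely to consist mostly of H4 and H2 variants. Treating it as H3 would inflate the dose and credit a minor ingredient with the whole mixture's effect.

Evidence on composition is limited to one laboratory, so characterize the pilot lot. Use tryptic LC-MS/MS, pooling variants into families and counting shared peptides once. Confirm the result by 15% SDS-PAGE beside purified standards, as short H3 peptides can be missed. With a measured H3 mass fraction f, the pilot's H3 concentration in µM is f × total mg/L ÷ 15.3. This figure does not show which histone acted.

Compare each series with matched histone-free clots, and measure diameters by electron microscopy before reading higher absorbance as thickening. The mixture can thicken or thin fibers, for reasons that remain untested, so neither outcome identifies its contents.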